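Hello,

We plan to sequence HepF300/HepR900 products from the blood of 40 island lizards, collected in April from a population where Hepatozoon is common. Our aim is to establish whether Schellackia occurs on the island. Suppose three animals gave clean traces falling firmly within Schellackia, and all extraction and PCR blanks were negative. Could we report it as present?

Dear colleague,

You are reading potentially mixed samples through one PCR, where the favoured sequence can drown out its companions. These primers do that, preferring eimeriorinids such as Schellackia to their intended target. Your three lizards may well carry Hepatozoon too, and their traces leave that unknown.

But this bias misleads only when a conclusion depends on absence or proportions. Yours depends on a sequence being present, and preferential copying cannot create a Schellackia template.

So yes, you could report Schellackia on the island. Hidden Hepatozoon would not change that answer, and you need no hemogregarine retest. Deposit the sequences and publish the record with its host and locality.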